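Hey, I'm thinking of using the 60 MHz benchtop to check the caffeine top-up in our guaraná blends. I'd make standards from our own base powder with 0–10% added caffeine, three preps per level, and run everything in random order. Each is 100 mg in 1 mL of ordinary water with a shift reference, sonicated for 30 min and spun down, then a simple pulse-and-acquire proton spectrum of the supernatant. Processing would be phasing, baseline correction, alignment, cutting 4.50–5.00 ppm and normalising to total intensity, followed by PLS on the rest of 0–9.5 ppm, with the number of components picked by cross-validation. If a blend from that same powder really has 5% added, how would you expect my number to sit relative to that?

Let's follow the caffeine. At 5% added, we have 5 mg entering a millilitre of water, alongside roughly 3 to 5 mg from the powder. It warms in the sonicator, dissolves, then cools during the spin and the wait. Could it drop out? Even our top standard holds only about 14 mg/mL, against room-temperature solubility near 20. Some will associate with tannins and stay in the pellet, but our standards use the same powder, so that loss is built into the calibration.

In the magnet, our roughly 45 mM caffeine sits beside 55 M water. The cut spans only 30 Hz, so water tails will survive and may make up much of the total that we normalise to. Could PLS follow water instead? For that, the water's shape would have to track the added level, and random order turns shim drift into scatter that cross-validation will show. Meanwhile, caffeine's three methyl singlets, around 3.3 to 3.9 ppm, stand roughly 50 to 90 Hz from water as narrow peaks on a smooth slope. They roughly triple across our range, which should comfortably exceed ordinary shim variation.

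Normalisation can also bend the response, since caffeine contributes to the total. But our unknown experiences the same bend as the standards, and it sits in the middle of their range, so little bias should remain.

We should therefore read close to 5% added, on either side, with scatter of very roughly half a percentage point and our cross-validated error as the better guide. Native caffeine is absorbed into the intercept, so it won't inflate the number.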